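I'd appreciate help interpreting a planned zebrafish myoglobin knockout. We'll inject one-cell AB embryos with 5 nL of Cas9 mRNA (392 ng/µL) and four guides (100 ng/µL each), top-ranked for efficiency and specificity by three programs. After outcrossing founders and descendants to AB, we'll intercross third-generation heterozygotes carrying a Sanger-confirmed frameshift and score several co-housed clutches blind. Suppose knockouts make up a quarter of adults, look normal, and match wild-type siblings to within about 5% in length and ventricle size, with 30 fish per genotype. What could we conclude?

Adult genotype ratios report survival, while length and ventricle size report growth and gross cardiac remodelling. They respond to myoglobin loss only if oxygen supply or another myoglobin function becomes limiting in the aquarium.

Off-target cutting is plausible with four guides and roughly 2 ng each of Cas9 mRNA and total guide RNA. However, the guides were selected for specificity, each outcross halves the chance of retaining an unlinked mutation, and remaining ones segregate equally among sibling genotypes. To create this result, a mutation would have to be closely linked and almost exactly cancel a real defect, which is very unlikely.

Residual protein would also give normal fish, since Sanger sequencing confirms only the DNA change. Yet the compact globin fold leaves little room for functional truncated or exon-skipped products, unless the frameshift is very late. A heart immunoblot or targeted mass spectrometry would settle this.

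Compensation could conceal a normal role, through greater vascularity, more haemoglobin or induction of related globins following mutant transcript decay. Nothing here demonstrates it, and it would explain how the fish manage without overturning the finding that they do.

The supported conclusion is that this mutation, very probably a null, permits survival to adulthood with no substantial effect on length or ventricle size under standard husbandry. With protein loss confirmed, myoglobin can be called dispensable for those outcomes. Differences of a few percent remain possible, and roles during hypoxia or sustained swimming would need their own tests.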